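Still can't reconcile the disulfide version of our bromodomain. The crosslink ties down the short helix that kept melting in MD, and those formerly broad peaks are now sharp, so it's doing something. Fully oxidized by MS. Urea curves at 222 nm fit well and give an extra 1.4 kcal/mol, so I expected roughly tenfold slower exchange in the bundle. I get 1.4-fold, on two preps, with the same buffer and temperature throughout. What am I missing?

You have probably stabilized the short helix much more than the bundle. Tenfold slowing requires both that the amides exchange through global unfolding and that the whole gain applies to the bundle. Your 1.4-fold amounts to about 0.2 kcal/mol.

1. Most likely, the CD fit overstates the global gain. The signal at 222 nm includes every helix, while the slowest amides report on the last structure to open. Tying down a labile helix can therefore shift the curve while barely affecting the core, and overlapping transitions can still give an excellent two-state fit. Your MD and sharper peaks point this way but don't prove it. Repeat the titration with tryptophan fluorescence or core NMR peaks. If those barely shift, exchange is giving you the right answer, and the 1.4 kcal/mol should be reported as apparent. Also look for greater slowing near the crosslink, using early time points to catch those faster amides.

2. The bundle amides may exchange through local or partial openings. Calculate each opening energy as RT ln(kint/kobs). Values well below the urea unfolding energy in the parent as well point here, so compare only the most protected amides instead of a bundle average.

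3. Less likely, exchange is near EX1 and reports only the opening rate. Raise the pH by half a unit: EX2 rates roughly triple, whereas EX1 rates hardly move. If it is EX1, compare at lower pH.

Do the calculation first, since it needs no sample, then the titration. If doubt remains, measure exchange for both proteins at four or five urea concentrations below the transition. A real global gain will push the ratio toward tenfold as global unfolding takes over. Include a reduced sample to separate the crosslink from the cysteine substitutions.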